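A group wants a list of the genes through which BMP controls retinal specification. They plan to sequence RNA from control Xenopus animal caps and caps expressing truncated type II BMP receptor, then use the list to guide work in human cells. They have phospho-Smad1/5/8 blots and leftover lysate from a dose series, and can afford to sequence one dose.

Band intensity scales with activity and loading, so remaining activity is R = (phospho-Smad/loading in treated caps)/(phospho-Smad/loading in controls).

The receptor can lower Smad2's R while only partly lowering Smad1/5/8's. Because dual blockade promotes retina, the strongest dose could contaminate the list with Activin/Nodal targets.

Therefore, measure both and minimize R for Smad1/5/8 while Smad2's stays within control variation. If no solution exists, change reagents or label the list dual inhibition.

Results differ among labs, so check locally. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so test other systems with and without Activin/Nodal inhibition.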